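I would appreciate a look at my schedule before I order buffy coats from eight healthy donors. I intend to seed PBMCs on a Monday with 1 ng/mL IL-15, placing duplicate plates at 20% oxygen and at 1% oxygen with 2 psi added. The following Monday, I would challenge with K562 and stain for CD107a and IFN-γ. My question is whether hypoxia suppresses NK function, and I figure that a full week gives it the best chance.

Do the challenge on Thursday, which is day 3. Both responses will be reduced in the hypoxic plates then. By the following Monday, you would find equal CD107a and more IFN-γ in hypoxia, and you would miss the suppression you are looking for.

On Thursday, give the whole PBMCs five hours with K562, keeping each plate at its culture oxygen level. Include wells without K562 for every donor and condition, and subtract their signal. Present the corrected hypoxic and normoxic values together with the eight paired ratios, so that readers can tell which arm is responsible for a difference.

If “function” includes killing, reserve some of each buffy coat for NK enrichment. Those cells kill less after three days of hypoxia and still do after seven, when CD107a would wrongly reassure you. Film them with targets at 2:1 for up to 48 hours at 20% oxygen, and report the result for enriched cells, as the course in whole PBMCs is not established.

Put the flow assay on Thursday, and use your Monday slot for the killing assay.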